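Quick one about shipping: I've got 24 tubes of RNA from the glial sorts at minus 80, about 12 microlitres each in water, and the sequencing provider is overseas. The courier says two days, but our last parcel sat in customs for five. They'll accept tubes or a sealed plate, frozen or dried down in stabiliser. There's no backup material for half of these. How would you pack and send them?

I'd dry them down in the stabiliser and ship at room temperature. With irreplaceable samples and a previous five-day hold, that removes the main risk, which is running out of dry ice. Use a product made for RNA, such as GenTegra-RNA, and ask the provider which one they routinely recover.

If you haven't used it before, first dry two or three expendable samples of similar concentration, leave them on the bench for a week, and compare recovery and integrity with frozen aliquots. For the real samples, thaw once on ice, spin down and record concentrations. Dry them completely according to the instructions, ideally in a clean vacuum concentrator without heat, since residual moisture is what lets RNA degrade. Treat all 24 alike so that shipping method doesn't become a batch effect.

I'd choose individually labelled screw-cap tubes, because a lifted plate seal can affect many samples. Put them in a rigid box inside a sealed foil bag with desiccant. Ask the provider to reconstitute in about the original 12 microlitres, if the product allows, and warn them that the material may be invisible. If half of each sample comfortably meets their input requirement, keep the other half at minus 80. Otherwise, send each whole.

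Should the trial show poor recovery, send them frozen with a specialist courier that confirms in writing that it replenishes dry ice during customs holds. Use low-bind tubes in a bagged box, buried in 15 to 20 kg of dry ice in a thick-walled, vented shipper. This needs UN1845 and Class 9 labelling, with the dry ice weight marked.

Either way, dispatch on a Monday, avoid holidays at both ends, and have the provider check the paperwork beforehand, including any import permit. Describe the contents as purified, non-infectious mouse RNA for research use, assuming these are mouse sorts, and give a nominal value and the recipient's phone number. Email the sample sheet and tracking number so they can chase any hold promptly.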